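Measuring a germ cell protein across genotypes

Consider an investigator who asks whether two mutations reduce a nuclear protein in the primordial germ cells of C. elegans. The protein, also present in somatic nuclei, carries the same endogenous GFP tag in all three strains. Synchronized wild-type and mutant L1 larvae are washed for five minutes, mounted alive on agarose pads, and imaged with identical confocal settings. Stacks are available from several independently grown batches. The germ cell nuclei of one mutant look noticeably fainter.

Before interpreting a faint signal, ask whether a detection reagent had to enter the animal. This matters when L1s are opened with SDS-DTT and pronase for antibody staining. Strains may then need anywhere from 7 to 30 minutes of digestion, and a shared time can make a slow strain look depleted. Each tube in such an experiment is stopped when fragments and single cells begin to increase.

These larvae, however, were imaged alive and made their own fluorophore. No label had to cross the cuticle, so unequal permeabilization cannot explain the difference. Identical handling is appropriate, and ordinary quantification can proceed.

1. Confirm that the larvae are matched for age and feeding history and that the nuclei contain no saturated pixels.
2. Conceal the genotype labels. Locate the two germ cells by anatomy or an independent marker, so that faint nuclei are not overlooked.
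3. Outline each nucleus in its central slice and record its mean intensity. Subtract background, measured by the same rule in every image.
4. Average the two corrected values to obtain one value per larva. Cells from the same animal are not independent observations.
5. Measure nearby somatic nuclei in the same way. These show whether a reduction is confined to the germ cells or is more widespread. Report them separately, since a ratio would conceal a proportional fall in both tissues.
6. Calculate a mean for each genotype in each batch. Compare each mutant with the wild type imaged alongside it, and report the difference with a confidence interval, treating batches as the replicates.

A reduction that recurs across batches can be read in the usual way, as evidence that the mutant has a lower concentration of the tagged protein in its germ cell nuclei. Whether this reflects altered synthesis, stability or localization is a question for further experiments.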